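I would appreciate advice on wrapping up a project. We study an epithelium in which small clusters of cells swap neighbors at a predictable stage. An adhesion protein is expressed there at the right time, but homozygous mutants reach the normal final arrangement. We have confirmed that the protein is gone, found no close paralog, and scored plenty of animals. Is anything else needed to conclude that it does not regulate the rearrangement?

Yes, you need tissue in which only some cells lack it. Your checks establish that rearrangement survives loss from every cell. However, neighboring junctions compete, and a loss shared by all of them may leave their relative strengths intact. None of your controls addresses that possibility.

1. Induce small, marked clones by FLP/FRT recombination. Use your existing allele so that a different result cannot be blamed on allele strength. Clonal RNAi is a fallback, although it may leave some activity.
2. Map genotype and position for each rearranging cell and every adjoining cell. Include these outer cells even if the central junction shows no staining, because the protein may work at the cluster's perimeter.
3. Assign classes according to whether the mutant cells give up a contact, form one or enclose the cluster, and whether one or both cells of each pair are mutant. Take the most care here. A severe defect in an uncommon class can vanish in a single figure for all mosaics, so collect until each class is well represented.
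4. At an age when wild type has finished, label each cluster as retaining its original junction, stopped at a four-way vertex, complete or abnormally sorted. Report defective clusters divided by scored clusters for every class.
5. Set each value beside those for entirely wild-type clusters in that tissue and for your homozygotes. Defects mainly in mixed clusters suggest that differences between neighbors matter.
6. See whether the vulnerable positions fit the protein's distribution and the mosaic phenotype of its binding partner.

If all classes look normal, you have a much stronger negative result. If some fail, you have shown that an imposed imbalance disturbs the process, while the role of any natural imbalance remains open. The balance mechanism is itself an inference from two proteins in one tissue.

Should you publish first, state that rearrangement finished normally with the protein missing throughout, and that effects of unequal levels between cells were not examined.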